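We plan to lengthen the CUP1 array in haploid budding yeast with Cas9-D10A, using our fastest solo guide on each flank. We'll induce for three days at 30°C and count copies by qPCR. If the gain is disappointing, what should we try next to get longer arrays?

You have both inputs at their maximum, with nothing intermediate for comparison. Processes driven that hard often yield less, because competing events grow too. Lysine hydrochloride, used to quench glutaraldehyde, forms its coloured product more slowly in large excess, probably because of the accompanying salt.

Your excess may be nicking. Frequent breaks at both ends possibly obstruct repair, so hunting for still stronger guides could waste weeks.

Try weakening one side. Though few pairs have been tested, two strong nicks can be less than additive or fail, while a nearly inactive guide can multiply a strong partner's effect. Measure candidates alone at their actual positions. Keep your best, and pair it with an opposite guide having a third to half its rate, and separately with a weak one. Choose by copies gained per generation in triplicate cultures.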